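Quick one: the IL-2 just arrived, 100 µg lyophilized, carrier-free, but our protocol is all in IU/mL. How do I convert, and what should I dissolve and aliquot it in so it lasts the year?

Multiply the mass by the specific activity on your lot's certificate of analysis. At a typical 10 million IU/mg, 100 µg is one million IU, so 100 IU/mL is 10 ng/mL. If only an ED50 is listed, ask the supplier for the WHO-calibrated value, since those units aren't necessarily IU.

- Spin the vial and dissolve to 100 µg/mL in the datasheet's solvent, often dilute acetic acid, without vortexing.
- Dilute tenfold in sterile PBS with 0.1 to 0.5% BSA or HSA to prevent adsorption. In this example, that gives 100,000 IU/mL, a 1,000-fold stock for 100 IU/mL.
- Freeze 50 to 100 µL aliquots in low-binding tubes at −80°C, where they generally last a year.

Keep thawed aliquots at 4°C for up to a week, and don't refreeze them.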